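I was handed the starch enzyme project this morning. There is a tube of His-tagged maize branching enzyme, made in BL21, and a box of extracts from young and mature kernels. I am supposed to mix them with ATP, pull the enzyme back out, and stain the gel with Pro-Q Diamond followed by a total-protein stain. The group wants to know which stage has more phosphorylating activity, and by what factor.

My instinct is to divide one band's brightness by the other's, but the dye cannot tell when a phosphate arrived. This protein has already spent hours inside bacteria, and having no kinase domain does not protect it from theirs. Any inherited signal would sit in both lanes and drag my ratio toward one. It might also fill the sites I care about.

I know of little evidence on how often this happens, so I will test my own tube, comparing phosphatase-treated and mock-treated aliquots. If staining per unit protein is unchanged, I can use the stock directly. If it drops, I will digest the whole preparation with untagged alkaline phosphatase until the signal levels off. Then it goes back over nickel resin, since stray phosphatase would undo the reaction, and into kinase buffer. I should first check whether the relevant kinases need a priming phosphate, because then I must leave it on.

Either way, each extract gets a complete reaction stopped immediately. I will normalize to total protein, subtract that starting value, and compare only the gains.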